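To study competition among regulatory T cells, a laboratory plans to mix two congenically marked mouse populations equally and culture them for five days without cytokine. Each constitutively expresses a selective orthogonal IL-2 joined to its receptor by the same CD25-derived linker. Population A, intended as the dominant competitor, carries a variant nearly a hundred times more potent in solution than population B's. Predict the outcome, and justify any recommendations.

Model answer: The design assumes that an agonist keeps its rank when it becomes part of the receptor that it stimulates. Yet a soluble assay tests receptors that have accumulated on the surface before the agonist arrives. A built-in agonist can bind as soon as the protein is made, and a tenacious one probably causes the receptor to be internalized and lost. A looser one may spare it. This explanation remains a hypothesis.

Population A has the tenacious partner, so it may behave much like cells deprived of cytokine, while B survives and divides. The provisional prediction is that B takes over. An investigator who trusted the soluble figures would wrongly infer that Tregs with less IL-2 signaling compete better, when B was actually receiving more.

Potency in solution can give the opposite order to performance in a fusion. This is a narrowly supported finding in mouse Tregs, so the laboratory should establish its competitors' strengths before mixing them. It should pair potent and attenuated ligands with several linkers of 15–26 residues, both CD25-derived and glycine-serine, and culture each separately beside starved and fed controls. Phospho-STAT5 should be read when expression first appears and around day three. The dominant role should go to the construct whose carriers become most enriched between the first and fifth days of withdrawal, with Bcl-2 and dye dilution confirming survival and division.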